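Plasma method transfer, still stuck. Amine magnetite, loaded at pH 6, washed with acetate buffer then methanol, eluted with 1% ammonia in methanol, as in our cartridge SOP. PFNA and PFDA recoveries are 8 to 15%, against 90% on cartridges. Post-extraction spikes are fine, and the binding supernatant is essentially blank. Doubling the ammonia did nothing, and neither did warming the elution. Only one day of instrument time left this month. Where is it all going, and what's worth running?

It is most likely going out in the methanol wash. The blank supernatant suggests capture, good post-extraction spikes rule out suppression, and the lack of response to ammonia or heat argues against incomplete elution. Magnetite coated in primary-secondary amine can release long-chain PFAS into organic solvent without base, probably because retention is partly hydrophobic, so a wash that is safe on WAX cartridges becomes the elution. Your coating may differ, so confirm it by analysing the wash.

The next possibility is that the PFAS are bound to albumin, which either leaves in the buffer wash or is fixed onto the beads by methanol. Last comes loss to tube walls or during drying.

Prepare the following in duplicate before your instrument day, using polypropylene and adding labelled standards to the final fractions so that losses stay visible:

1. Run the current method on spiked plasma, keeping the supernatant, both washes, the eluate and a methanol rinse of the emptied tube. This should locate the loss.
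2. Omit the methanol wash. This is the likeliest fix, although the extract will be dirtier.
3. Replace that wash with 20% methanol in pH 4 acetate buffer, which should give some cleanup while keeping the amines charged. Check this wash for losses too.
4. Precipitate the plasma with three volumes of acetonitrile containing 1% formic acid, dilute the supernatant to about 10% organic, adjust to pH 4 to 5, then load and wash with buffer only. This addresses protein binding.
5. Spike plain eluent and take it through any evaporation and reconstitution. If it reads low, stop short of dryness and reconstitute in at least 50% methanol.

Inject the standards, a blank and the first set before anything else. If the methanol wash holds the missing PFAS, pursue options 2 and 3, or simply use that fraction as your eluate if its recovery is adequate. If they are in the buffer wash or remain unaccounted for, pursue option 4. Bring five extra replicates and a post-extraction spike for each option, so you can confirm the winner that afternoon.

If none reaches about 70%, stay with the cartridges this month.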